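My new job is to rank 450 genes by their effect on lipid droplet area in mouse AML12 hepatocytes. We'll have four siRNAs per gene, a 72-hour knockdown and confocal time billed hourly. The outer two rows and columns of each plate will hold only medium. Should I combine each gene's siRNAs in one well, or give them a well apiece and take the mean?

Evaporation at the edges is what everyone will ask about, but no samples sit there.

The real choice is whether to pay for four measurements that I'll immediately collapse into one. When reagents share an intended action and each has its own side effects, I need several to tell the two apart, because repeating one just repeats its bias. It doesn't follow that I must measure them separately. A mixture probably weakens each member's peculiarities while all still push on the common target.

Here the peculiarities are off-target silencing, and the common target is the gene's transcript. In duplicate, singles would take 3,600 wells and pools 900. I could pay for 2,700 extra wells, get no better ranking and have nothing left for testing it.

In HeLa cells, pools can score genes at least as reproducibly as the mean of their four members. Other labs' results are mixed, and for mouse hepatocytes it's only a suspicion. So I'll first run a subset both ways with equal replication, and correlate each format with averaged independent siRNAs from another vendor. The correlations will probably be low, so I'll bootstrap over genes to judge the difference.

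Unless singles clearly win, I'll pool at 5 nM per siRNA, 20 nM in total, run two independent replicates, normalize within plates and rank on the mean. Spare wells will go to new sequences against the top candidates.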